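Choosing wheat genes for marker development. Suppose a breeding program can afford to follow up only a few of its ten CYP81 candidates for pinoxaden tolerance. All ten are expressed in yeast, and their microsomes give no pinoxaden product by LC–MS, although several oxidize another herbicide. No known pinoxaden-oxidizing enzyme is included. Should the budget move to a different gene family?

These results do not yet justify moving it. Certain wheat CYP81s in yeast can give small amounts of pinoxaden product in 24-hour cultures while giving none detectable in microsomes. The longer exposure may be responsible, but that is unproven. Neither confirmed expression nor turnover of another herbicide validates the pinoxaden negatives.

Retest all ten in living cells. Add pinoxaden to 25 µM in 1 mL of induced culture and incubate at 30 °C for 24 hours. Treat an empty-vector culture identically, and include a known pinoxaden-oxidizing enzyme if you can obtain one. Compare the supernatants by LC–MS, looking carefully for small peaks. This establishes turnover but cannot rank the genes by specific activity. Do not switch every herbicide to cultures, since they can miss nicosulfuron activity that microsomes reveal.

If the cultures are also blank, check substrate stability and cell extracts before recording no activity detected under these conditions. Hold the budget until the retest is finished, and advance any gene that gives product above the empty-vector control.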